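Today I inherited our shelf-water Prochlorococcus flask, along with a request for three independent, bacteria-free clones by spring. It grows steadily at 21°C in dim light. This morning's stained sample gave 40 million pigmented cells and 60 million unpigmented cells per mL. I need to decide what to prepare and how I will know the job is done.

At 60% heterotrophs, I should first passage repeatedly during exponential growth, getting below 50% and ideally below 10%.

Then I face two conflicting needs. Cells diluted alone in liquid often fail without bacteria, but in pour plates those bacteria can probably swim to every colony. I want chemical exchange without contact.

So I'll seed 0.3% agarose, containing Pro99, 1 mM fresh sulfite, and 6 mM bicarbonate, with 100,000 live Henriciella per mL. A 0.2 µm filter goes on top just before spotting. My 10 µL drops will come from suspensions of 500, 250, and 125 cells/mL. The step I mustn't rush is drying them completely, for 30–60 minutes in the hood, because leftover liquid lets contaminants swim and multiply.

In four to six weeks, my sparsest spots should average 1.25 colonies if every cell grows. If I see far fewer, I can't be confident of single founders. I'll pick many colonies, expecting to discard up to about half, and screen them by marine broth and SYBR staining, repeating after scale-up.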